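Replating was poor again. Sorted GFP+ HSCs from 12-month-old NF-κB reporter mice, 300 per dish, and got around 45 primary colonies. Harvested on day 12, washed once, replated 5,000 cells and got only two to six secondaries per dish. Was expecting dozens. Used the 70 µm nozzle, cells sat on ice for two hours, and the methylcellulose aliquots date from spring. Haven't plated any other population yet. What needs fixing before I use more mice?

The first thing to fix is the missing GFP-negative control. Getting 45 colonies from 300 cells is lowish for purified HSCs, but without a comparator you can't separate a real phenotype from a culture problem, and you may have both.

I'd consider these causes, in order:

- The result may be partly real. NF-κB-active HSCs tend to differentiate and replate less well, probably more so with age, though I wouldn't assume that explains so few colonies at 12 months. Inflammatory signaling also raises Sca-1, letting progenitors into the gate. Include CD150 and CD48 if you don't already, and plate GFP-negative HSCs from the same mice.
- The primaries may be exhausted. Replating 5,000 cells on day 12 can work, but if your colonies are mostly mature myeloid cells, you'll transfer few progenitors. Try harvesting around day 7 and replating 10,000, 20,000 and 50,000 per dish. Dissolve the methylcellulose in plenty of warm medium, wash twice and count viable cells.
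- The medium may have weakened. Spring aliquots should be fine if in date and kept at -20°C without refreezing. Otherwise replace them, and confirm the formulation contains SCF, IL-3 and IL-6.
- The sort may be costing you some colonies. Use the 100 µm nozzle at about 20 psi and collect into medium with serum. Two hours on ice is usually fine.

Before using more aged mice, run a pilot with spare young wild-type marrow. Plate 20,000 whole marrow cells per dish in old and fresh methylcellulose, then replate each on days 7 and 12. If only the old medium fails, replace it. If day 7 rescues replating, it was timing. If everything fails, check the incubator and harvest handling, and keep an open water dish beside the cultures, since drying ruins them.

Then compare GFP+ and GFP-negative HSCs from young and 12-month-old mice in triplicate, keeping mice separate. Calculate each mouse's deficit as 1 − (GFP+ secondaries / GFP-negative secondaries) to see whether it grows with age. Record total cells harvested so you can calculate secondaries per original HSC. If only GFP+ cells replate poorly, you probably have a phenotype, and competitive transplantation is the way to confirm a self-renewal defect.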